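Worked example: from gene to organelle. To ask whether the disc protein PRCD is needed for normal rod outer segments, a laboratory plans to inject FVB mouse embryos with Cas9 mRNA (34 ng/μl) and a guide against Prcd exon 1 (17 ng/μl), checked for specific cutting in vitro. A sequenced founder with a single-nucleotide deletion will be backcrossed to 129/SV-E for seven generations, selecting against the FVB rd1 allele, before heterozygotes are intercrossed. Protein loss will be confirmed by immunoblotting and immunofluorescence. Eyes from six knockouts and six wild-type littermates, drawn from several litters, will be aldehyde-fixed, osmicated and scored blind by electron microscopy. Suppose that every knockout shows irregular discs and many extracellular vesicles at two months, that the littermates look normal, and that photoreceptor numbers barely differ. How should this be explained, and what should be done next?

Suppose first that Cas9 also cut somewhere else, which the in vitro check cannot exclude. An unlinked mutation has roughly a 1 in 128 chance of surviving seven backcrosses, and it would then segregate independently of Prcd. To explain six affected knockouts and six normal littermates, it would need to be closely linked and also happen to disrupt discs. That is remote beside the confirmed loss of a known disc protein. Nor does rd1 fit, since we selected against it and it would have destroyed the rods by now.

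Now let's consider fixation. Routine aldehyde and osmium processing works best on protein-rich tissue whose membranes are held in place by cross-linking. Discs are rich in unsaturated lipid, and nascent ones can vesiculate during preparation. But an artefact would have to strike every knockout and spare every identically processed littermate. Even selective fragility would indicate a membrane defect caused by the genotype.

We therefore conclude that PRCD is needed for normal outer segment structure. The likeliest explanation is that forming discs fail to flatten properly and shed membrane as vesicles. Nearly normal cell numbers fit a primary structural defect preceding slow degeneration. Next we should examine the outer segment base in younger mice, using perfusion fixation and tannic acid to highlight exposed nascent discs, and immunolabel the vesicles for rhodopsin. We should then follow photoreceptor counts and electroretinograms with age. Rod-specific rescue would formally confirm the assignment.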